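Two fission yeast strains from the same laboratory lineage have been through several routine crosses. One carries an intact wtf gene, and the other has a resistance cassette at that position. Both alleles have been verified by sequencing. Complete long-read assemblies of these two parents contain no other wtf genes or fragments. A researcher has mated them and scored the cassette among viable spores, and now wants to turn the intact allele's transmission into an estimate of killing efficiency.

Meiosis puts the driver in half the spores. If a fraction k of the others dies, the driver's share of survivors is T = 0.5/[0.5 + 0.5(1 − k)] = 1/(2 − k).

Where paralogs exist, gene conversion during earlier crosses can turn one into an antidote. Rescuing a fraction p of driver-free spores replaces k with k(1 − p), which is why close paralogs normally need sequencing in both parents.

These parents have no paralogs to convert, so there is nothing to screen. Use the counts as they stand and calculate k = 2 − 1/T.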